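Yeast rescue screens are meant to find nutrients or gene deletions that keep resting cells alive in glucose alone. The traditional dose is far above that needed to kill, and it hides some protectors, possibly by forcing death through other routes. They appear at the lowest fully lethal dose.

Assays of defence proteins gathering on parasite vacuoles have a similar blind spot. A kinase that reduces this coating can seem inactive after strong interferon induction, perhaps because its target is overabundant. Its effect emerges when induction is barely sufficient.

In each case, conditions that give an emphatic baseline leave the response insensitive to restraint.

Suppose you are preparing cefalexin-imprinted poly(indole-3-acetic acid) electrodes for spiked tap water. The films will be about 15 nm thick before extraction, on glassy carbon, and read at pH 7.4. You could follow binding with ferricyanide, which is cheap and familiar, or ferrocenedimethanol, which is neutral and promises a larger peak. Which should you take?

That larger peak is another emphatic baseline, and bound cefalexin is the restraint to be detected, as the deletion and kinase were. Although the fresh film blocks both probes, the extracted film barely slows ferrocenedimethanol, probably owing to its longer electron-transfer reach and lack of charge. Drug that is present would go unreported. The resemblance to the cell assays is one of logic, so don't assume that dilution cures it. Take ferricyanide, since the film's continuing suppression of it is what lets binding show.

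1. Record peaks in 10 mM ferricyanide in phosphate buffer before and after polymerization, including non-imprinted controls.
2. Extract in stirred 0.1 M NaOH for 30 minutes.
3. Record I₀, which should have risen substantially without reaching the bare current.
4. Rinse with a fixed volume of water, stir in probe-free sample for about 30 minutes, rinse identically and record I.
5. Compare (I₀ − I)/I₀ with the control value, using a fresh film for each measurement.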